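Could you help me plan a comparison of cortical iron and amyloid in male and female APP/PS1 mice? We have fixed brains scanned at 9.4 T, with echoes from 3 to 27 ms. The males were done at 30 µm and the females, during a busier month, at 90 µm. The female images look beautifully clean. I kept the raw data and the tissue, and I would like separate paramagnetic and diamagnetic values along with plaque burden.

The usual approach is to run DECOMPOSE-QSM on each scan as acquired and trust cortical averaging to even things out, but those averages depend on voxel size. Moving from 30 to 90 µm increases the paramagnetic component (PCS) while reducing the diamagnetic magnitude (|DCS|). Because they move oppositely instead of canceling together, your females could appear to have more iron and less amyloid purely from their protocol.

Make the sex comparison with everything at 90 µm, as follows.

1. Denoise all complex data and retain echoes from roughly 3 to 15 ms.
2. Truncate the males' k-space to give 45, 60 and 90 µm versions, leaving the field of view alone. For 90 µm, keep the central third along each axis.
3. Take each version, and the female scans, through unwrapping, background removal, inversion of each echo and decomposition. Use the same kernel sizes in micrometers throughout. This rerun is essential, as binning completed maps does not reproduce the bias.
4. Draw matching cortical regions, omitting vessels and artifacts. Report net susceptibility, PCS, |DCS| and the diamagnetic fraction, |DCS|/(|DCS|+PCS), at each resolution. The male curves show how much voxel size alone contributes.
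5. Segment plaques on DCS, which tends to follow manual labels better than net susceptibility. Loading is plaque volume over region volume. However clean the images look, expect 90 µm to recover only about a third of the fine-scan loading. It favors big plaques, so list plaque and regional means separately.

Confirm that signed DCS and PCS sum approximately to the echo-averaged map, remembering that a wrong split can also pass. Compare detections with hand labels and with amyloid and ferritin staining. Neither component is chemically specific, and even your finest scans will overlook small plaques and fuse neighbors. These trends have had little testing across pipelines, so rely on your own curves for their size.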